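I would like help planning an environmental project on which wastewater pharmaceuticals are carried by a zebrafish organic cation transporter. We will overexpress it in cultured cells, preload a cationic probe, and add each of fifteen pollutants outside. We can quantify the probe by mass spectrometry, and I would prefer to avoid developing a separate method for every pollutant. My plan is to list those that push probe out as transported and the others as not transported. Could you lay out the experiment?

Your second list will need more evidence, because a substrate can hold probe in. In HEK293 cells overexpressing OCT1, sumatriptan well below its uptake Km roughly doubles dobutamine retention, probably by inhibiting export through the transporter. Whether your fish transporter and compounds behave this way needs checking.

1. Load cells with 1 µM probe for 60 minutes. Wash twice with 37 °C buffer, then add buffer with or without 10 µM pollutant.

2. Measure cellular probe at time zero and about 30 seconds to confirm equal loading and catch early loss, then at 2, 5 and 10 minutes. Report treated-to-buffer ratios, with values above one indicating retention.

3. Adjust loading so that empty-vector and expressing cells start with similar amounts. Measure probe in cells and buffer at 0 and 2 minutes, with and without pollutant. Faster release that requires the transporter is trans-stimulation. Slower release only in expressing cells means the effect needs the transporter, if only to admit the pollutant. Slower release in both suggests another route.

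4. If you also test uptake interactions, start with 2 µM probe and 20 µM partner, then swap their roles, since effects can be asymmetric. Percent inhibition is 100 × [1 − (treated − empty vector)/(untreated − empty vector)]. Keep negative values, which show enhanced accumulation and flag a pair for efflux testing. Confirm enhancement across 0.3 to 50 µM of both compounds. A lack of inhibition does not exclude slowed efflux.

5. For every pollutant that slows release or has no effect, try direct uptake first. Incubate both cell lines with the pollutant, wash, and quantify the pollutant itself. Greater uptake in expressing cells supports transport.

Steps 3 and 5 matter most for your lists. Budget for analytical methods for the counterflow negatives, and report each as unresolved until its uptake has been measured.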